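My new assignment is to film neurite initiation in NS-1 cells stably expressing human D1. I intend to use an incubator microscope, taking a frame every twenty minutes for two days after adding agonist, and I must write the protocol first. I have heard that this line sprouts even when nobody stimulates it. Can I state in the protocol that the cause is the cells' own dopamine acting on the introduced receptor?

Yes, I can. These cells extend neurites without added agonist because the dopamine they make activates the introduced D1. Depleting dopamine with 10 µM reserpine inhibits the outgrowth, and so does blocking the receptor with 10 µM SCH-23390.

That matters for a film. In ordinary medium, stimulation would be under way before my first frame, and I could not credit a new neurite to my addition. I need to quiet the cells while keeping the receptor usable. SCH-23390 would obstruct my agonist too, whereas under reserpine, 10 µM SKF81297 restores outgrowth within 48 hours.

My steps will be these:

1. I will grow, passage and plate the cells in 10 µM haloperidol. This is simply one way of keeping the line before an assay.
2. The day after plating, I will wash thoroughly. It is conceivable that antagonist left in the dish would soften the response, and extra rinses cost little.
3. I will switch to medium containing 10 µM reserpine for both vehicle and agonist wells. This is the essential step, since the cells sprout by themselves after haloperidol comes off.
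4. I will take a starting image, add 10 µM SKF81297 or matched vehicle, and record every twenty minutes through 48 hours.
5. I will film untreated parental and untreated D1 cells alongside them. Those movies will show the extent of spontaneous growth and the share that reserpine removes.
6. I will mark any processes present in the first frame, then score new ones using one length threshold for all wells. I will also measure neurite length at 48 hours to confirm that the agonist worked.

I will write the dopamine explanation as a plain statement, and specify that initiation in reserpine plus agonist is judged against movies of reserpine plus vehicle.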